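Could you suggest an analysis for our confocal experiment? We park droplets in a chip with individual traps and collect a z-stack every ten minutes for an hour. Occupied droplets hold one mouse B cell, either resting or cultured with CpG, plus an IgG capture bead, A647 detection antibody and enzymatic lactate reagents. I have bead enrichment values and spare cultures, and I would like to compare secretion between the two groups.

Those enrichment values come from dividing bead brightness by droplet brightness, so they can look normal while the dye disappears. With lactate reagents present, many live B cells destroy A647 throughout their droplets.

Rerun both cultures with and without those reagents. Before estimating secretion, score whole-droplet loss as 100 × (initial intensity − later minimum) / initial intensity. Above the median plus three standard deviations of occupied, kit-free droplets, call IgG unmeasurable. Report each group's flagged fraction. Excluding those cells favors low lactate release, so if many fade, compare secretion using the kit-free runs.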